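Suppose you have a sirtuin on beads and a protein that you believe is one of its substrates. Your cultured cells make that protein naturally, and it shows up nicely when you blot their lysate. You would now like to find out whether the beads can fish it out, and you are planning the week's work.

Inhibit deacylation while the cells are still alive. Start with 10 mM nicotinamide for 24 hours, and carry untreated dishes alongside. Why? The cells' own sirtuins may otherwise remove the very group your bait recognizes, leaving a beautiful input band and almost nothing on the beads. Inhibitor added at lysis cannot undo that. Bind without added NAD⁺, and judge each pull-down against its own input. The evidence here is slim, so let that pair tell you whether treatment helps. Better capture hints at a substrate, but proof takes a deacylation assay.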